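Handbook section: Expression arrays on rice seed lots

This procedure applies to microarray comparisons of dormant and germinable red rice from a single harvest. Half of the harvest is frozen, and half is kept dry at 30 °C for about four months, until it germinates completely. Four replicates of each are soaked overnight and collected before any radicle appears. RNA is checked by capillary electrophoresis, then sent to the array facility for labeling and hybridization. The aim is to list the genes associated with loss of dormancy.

1. Forecast the RNA Integrity Number (RIN) of the warm-stored half as the dormant RIN minus two, and confirm it in a pilot. Full germination does not guarantee intact RNA, and soaking should not be expected to restore it. The estimate rests on limited evidence.
2. Arrange for the facility to accept values near 6, with one tolerant labeling method for everything. A cutoff of 7 could discard every germinable sample.
3. Extract both halves together. A uniform drop beside intact dormant controls indicates a treatment effect, which repeating the extraction is unlikely to cure. Troubleshoot erratic replicates, poor controls or values well below 6.
4. Also incubate both halves for several days in conditions too cold for germination. This supplies a second low-RIN group as a check. Simply regressing out RIN can erase real dormancy effects, because the two vary together.
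5. Compare detected gene counts, the strongest signals and clustering. If the first two hold steady and only one low-RIN group diverges, degradation is unlikely to drive the divergence, although individual transcripts may be biased.
6. Interpret increases in respiratory and fermentation transcripts cautiously, since they may reflect recovery from storage.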